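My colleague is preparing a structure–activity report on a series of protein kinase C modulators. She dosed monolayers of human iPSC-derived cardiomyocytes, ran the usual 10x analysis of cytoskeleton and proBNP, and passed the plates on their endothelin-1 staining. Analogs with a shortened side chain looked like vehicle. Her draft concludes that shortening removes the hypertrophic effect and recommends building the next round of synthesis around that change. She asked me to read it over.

The synthesis recommendation depends on the shortened analogs being true negatives, and these data cannot establish that. In this cell type, protein kinase C modulators can multiply NPPA or NPPB mRNA by two to five while staining and morphology look ordinary. Shortening may have left considerable activity intact. Endothelin-1 is too powerful a control to expose that gap, and rechecking only the visible hits would leave it open.

Before ordering any chemistry, she should put the entire series through qPCR for both genes, using nontoxic, serum-free, 24-hour treatments of cells at least 30 days old. She should add 10 nM bryostatin-1 as a moderate control, normalize to two reference genes, and aim for four or five differentiations.

The word "removes" is justified only if both controls respond and the upper confidence limit of each gene's fold change sits under a cutoff based on vehicle variation. Unclear analogs need another run.

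This weakness of imaging is documented for just one line. If her pipeline consistently picks out bryostatin-1, its negatives will deserve more trust.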